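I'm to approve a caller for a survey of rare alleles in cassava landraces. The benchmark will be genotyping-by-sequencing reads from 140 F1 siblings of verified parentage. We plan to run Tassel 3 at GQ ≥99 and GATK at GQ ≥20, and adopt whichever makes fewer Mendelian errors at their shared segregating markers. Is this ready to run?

Stray pollen would be the usual fear, but parentage is verified. What bothers me is that we'll be hunting rarities without testing where nothing should be found. A tiny error rate across enough ordinary cases can swamp the real exceptions. People genotyping single nuclei from amplified RNA meet this when mutants appear in lineages that should have none, possibly through copying artifacts.

My mutation-free lineages are the family's monomorphic sites, and our benchmark omits them. False heterozygotes there would look exactly like rare alleles, exaggerating landrace diversity.

Limited evidence says Tassel 3, even at GQ ≥99, can produce roughly thirty times GATK's spurious SNPs while matching it at segregating markers. So I'll revise the plan and classify all sites by heterozygosity: below 0.2, AA×AA; above 0.8, AA×aa; between, AA×Aa, or Aa×Aa if minor allele frequency exceeds 0.37. I'll tally errors per class at matched yield, treating every minor-allele call in AA×AA as wrong.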